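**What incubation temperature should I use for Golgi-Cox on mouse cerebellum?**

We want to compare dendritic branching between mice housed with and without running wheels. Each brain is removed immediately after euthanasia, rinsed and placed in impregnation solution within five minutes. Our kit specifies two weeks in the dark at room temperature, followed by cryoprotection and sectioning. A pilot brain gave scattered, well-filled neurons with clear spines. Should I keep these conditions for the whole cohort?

The usual approach is room-temperature impregnation, and its flaw appears with brain that has been frozen unfixed, such as banked human tissue. After thawing, that material digests itself quickly in the warmth, probably before the stain has penetrated, leaving few labelled neurons and few spines. The remedy there is about 30 days in an ice-water bath, at the price of somewhat shorter visible dendrites.

Your brains, however, go from the animal into the solution within five minutes. They have had no freezing, thawing or long post-mortem delay, and they are exactly the material that the standard protocol was designed for. A benefit from cold has not been established for fresh tissue, and slower filling could cost you the distal branches that you want to compare.

So yes, keep the kit's two weeks at room temperature. Change the solution as instructed and process both housing groups together with identical timing. Scattered labelling is normal for Golgi-Cox, and the well-filled, spiny cells in your pilot are what you should hope to see.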